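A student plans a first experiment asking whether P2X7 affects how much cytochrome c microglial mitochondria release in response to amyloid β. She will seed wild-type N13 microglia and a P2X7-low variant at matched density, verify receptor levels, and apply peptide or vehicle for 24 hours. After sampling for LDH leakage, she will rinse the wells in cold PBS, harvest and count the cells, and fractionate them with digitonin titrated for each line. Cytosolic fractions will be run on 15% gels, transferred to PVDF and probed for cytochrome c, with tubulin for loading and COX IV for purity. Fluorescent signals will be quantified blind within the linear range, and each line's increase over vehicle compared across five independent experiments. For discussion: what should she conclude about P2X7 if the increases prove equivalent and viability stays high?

Let's follow a cytochrome c molecule from the mitochondrion to the blot. To contribute to the band, it must cross the outer membrane and still be in the cytosol of an attached cell at 24 hours. We are therefore measuring what was released minus whatever has since been degraded or exported. Equal bands imply equal release only if those losses are similar in both lines.

Could the preparation itself create the signal? Digitonin can damage the outer membrane, and COX IV, being anchored in the inner membrane, would not reveal that. However, she titrates each line and compares it with its own vehicle control, which makes this a modest concern. Loss of dying cells during rinsing could hide a difference, but cell counts and low LDH leakage argue against it. Linear detection deals with saturation.

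Export from living cells is harder to dismiss. P2X7 promotes vesicle shedding and unconventional protein secretion in microglia, so the receptor under study could also control how much cytochrome c stays inside. Suppose wild-type mitochondria release twice as much, but the cells export half of it. We would see equivalent increases, just as if P2X7 played no part. Low LDH would not exclude this, because secretion does not require lysis, and the evidence would be discarded with the medium. The lines might also start with different mitochondrial stores, so equal increases could represent different fractions released.

She should conclude only that cytosolic accumulation at 24 hours is similar in these two lines, since ruling out a P2X7 effect on release risks a false negative. I would make two additions. She should save the medium, clear it of cells, and assay cytochrome c after detergent treatment to open vesicles. She should also blot the mitochondrial pellets, so cytosolic plus extracellular protein can be expressed as a share of the total. I am confident the ambiguity is real, though unsure whether export is large enough here to change the answer.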